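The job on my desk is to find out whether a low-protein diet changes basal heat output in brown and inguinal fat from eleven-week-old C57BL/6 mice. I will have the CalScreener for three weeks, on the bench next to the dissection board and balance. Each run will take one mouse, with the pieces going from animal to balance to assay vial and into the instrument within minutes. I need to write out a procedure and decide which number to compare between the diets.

What could make these readings misrepresent fresh tissue? The handling problem I know of belongs to long harvests, when early samples sit in an ice bucket until the last animal is finished. Six hours of that lowers basal heat in both of these depots, and brown fat loses about half even in BIOPS preservation buffer while still responding well to isoproterenol.

My runs have no such interval. There is one mouse, and its fat goes directly into the instrument without being stored or chilled. Whether cold acts by disturbing signaling and fuel supply or by injuring cells, it gets no opportunity here. I am measuring fresh tissue, so the ordinary procedure is right.

First, I will make up the assay medium, which is high-glucose DMEM with GlutaMAX, HEPES and 1% BSA, and fill the vials. Some will contain medium alone to serve as blanks.

Next, I will remove the interscapular brown and inguinal pads and cut pieces of about 4–22 mg and 40–175 mg, respectively. Each piece gets weighed and placed in its vial, with the mass written against the vial position.

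Then I will load samples and blanks together, allow 30 minutes for equilibration and 15 minutes for stabilization, and record heat flow.

For each piece, I will subtract the blank signal and divide by the mass in grams. Pieces from the same depot of the same mouse get averaged, since it is the animal that receives the diet. Brown fat will be compared with brown fat, and inguinal with inguinal.

That settles the plan. I will run one mouse at a time as scheduled, load its tissue directly, and report the difference between diets in absolute basal heat per gram for each depot.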